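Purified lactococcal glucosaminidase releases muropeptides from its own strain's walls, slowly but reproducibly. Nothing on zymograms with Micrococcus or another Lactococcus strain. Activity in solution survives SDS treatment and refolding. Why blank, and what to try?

My best bet is that the gels contain the wrong substrate. Your only positive result is on the enzyme's own walls, and lactococcal strains differ in their wall polysaccharides and peptidoglycan modifications. Even its own walls may give no band, because a cross-linked network can hold together despite slow cutting. Surviving SDS makes failed refolding less likely, though refolding within a gel can still be poorer.

1. Test specificity first by digesting all three substrates in solution, prepared as for your gels, alongside the walls that work. Measure both muropeptide release and turbidity.
2. If only its own walls are digested, cast that same preparation at 0.1 to 0.2%. Try acid-stripped walls only alongside unstripped ones, since stripping can boost or abolish activity.
3. If products appear without much fall in turbidity, the enzyme may cut too little to clear a band. Use 0.05 to 0.1% walls, load 1 to 10 µg and incubate for 48 to 72 hours. Stain with 0.1% methylene blue in 0.01% KOH for contrast. If still blank, cast 0.2% autoclaved exponential-phase cells of a less cross-linked derivative of the same strain, such as a class A penicillin-binding protein mutant, which should need fewer cuts to clear. This is unproven in Lactococcus, so check for a higher proportion of muropeptide monomers and run identically prepared parental cells alongside.
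4. If it clears suspensions but not gels, wash out the SDS more thoroughly and renature in your successful assay buffer with 0.1 to 1% Triton X-100, changing it several times.

Include mutanolysin and, ideally, a catalytic mutant, since heavily loaded wall-binding proteins can exclude stain and mimic clearing. If the gels stay blank, rely on HPLC or a reducing-sugar assay, as a slow glucosaminidase may never give a band.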